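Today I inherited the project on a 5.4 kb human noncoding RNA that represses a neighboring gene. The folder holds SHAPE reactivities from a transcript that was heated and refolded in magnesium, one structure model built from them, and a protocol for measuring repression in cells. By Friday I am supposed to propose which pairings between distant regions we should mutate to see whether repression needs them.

What does this model actually represent? It shows the prevailing fold in a tube. A helix needing nuclear proteins could be open there, so its reactivity would count against it, even if I resampled or slightly adjusted the restraints.

I need a second full-length fold without SHAPE, with pairing distance unlimited in both. I'll reserve mutants for helices common to both folds and for those unique to each, ordering each group by pairing probability. I mustn't downgrade the unrestrained fold's candidates for reactive strands or competing hairpins. Compensatory mutations will judge them.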